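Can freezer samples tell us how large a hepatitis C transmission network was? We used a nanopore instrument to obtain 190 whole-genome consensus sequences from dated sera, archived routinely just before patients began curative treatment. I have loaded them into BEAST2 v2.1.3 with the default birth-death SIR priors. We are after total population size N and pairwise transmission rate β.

Such genomes accumulate mutations along transmission chains whose early growth reflects βN, whichever instrument reads them. Separating the factors is difficult, and your setup may return N about fivefold high and β about tenfold low.

Re-estimate both by approximate Bayesian computation: propose values, simulate trees pruned to 190 tips, and preferentially accept values whose trees resemble yours under a tree-shape kernel. This usually separates them better, while BEAST2 remains preferable for removal and sampling. Not every group sees the bias, so try both methods on mock alignments with known parameters.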